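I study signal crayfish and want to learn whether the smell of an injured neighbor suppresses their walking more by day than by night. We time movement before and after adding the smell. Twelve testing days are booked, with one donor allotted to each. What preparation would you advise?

Pilot a single frozen batch, which could replace twelve donors with three and remove daily donor variation. Northern crayfish wound rinse lasts about a month frozen, even diluted a hundredfold afterward, but results vary among laboratories and your species may differ.

Chill and kill three donors, rinse each one's cut surfaces with 100 mL of water, then filter and pool. Immediately freeze daily portions at −20°C, keeping some fresh. Compare fresh and thawed rinse, both diluted tenfold, with water, using 20 mL per 10 L. Proceed if both suppress movement similarly, and keep water controls throughout.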